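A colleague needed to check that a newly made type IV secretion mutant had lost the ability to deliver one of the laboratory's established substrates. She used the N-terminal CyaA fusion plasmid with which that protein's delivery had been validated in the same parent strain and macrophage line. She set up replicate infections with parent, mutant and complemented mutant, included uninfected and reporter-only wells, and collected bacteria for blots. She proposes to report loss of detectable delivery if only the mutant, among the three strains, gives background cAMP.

Her design is sound, and she can interpret it as proposed. Reporter placement becomes a concern when an untested protein gives a negative result. CyaA at one end may prevent delivery even of a plentiful, intact fusion, and neither the usual C-terminal signal rule nor a relative's behaviour reliably identifies the better end. Such candidates need both orientations.

Here, the plasmid encodes the very fusion already validated for this protein, in this strain and host cell. Its ability to be delivered is established, and the parent infection checks that again on the day. Building the reverse fusion would add work without helping to answer her question.

She should confirm comparable expression in the three strains, define background from her uninfected and reporter-only wells, and compare cAMP across replicates. A clear signal in the parent that disappears in the mutant and returns on complementation would support her conclusion. If the parent gives no signal, she should troubleshoot the assay before interpreting the mutant. Her report should name the construct and sampling time.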